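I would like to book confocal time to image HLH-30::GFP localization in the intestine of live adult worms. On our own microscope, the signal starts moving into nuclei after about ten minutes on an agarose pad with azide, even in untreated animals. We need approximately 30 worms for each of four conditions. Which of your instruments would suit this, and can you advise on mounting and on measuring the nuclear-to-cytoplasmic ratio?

A spinning disk confocal is the type to book, because it captures a short stack in seconds with little light exposure. Use 488 nm excitation and a 20x or 40x objective, starting at low power and 100 to 200 ms exposures. If one isn't available, a point scanner in resonant mode, or taking single planes, will also work.

Mounting will matter more than the instrument, since azide, starvation and compression can all drive HLH-30 into nuclei. Drop the azide and use 10% agarose pads with about 0.5 to 1 µL of 0.1 µm polystyrene beads, lowering the coverslip gently. If the worms move too much, try 2 to 5 mM levamisole on 3% pads. Keep them on food at their growth temperature, mount five or six at a time beside the microscope, and aim to finish within five minutes of picking.

Book an hour first to image untreated worms every two minutes for fifteen minutes, which will establish your safe window. Include worms starved for a few hours as a positive control, and use them to choose fixed settings that avoid saturation. The full experiment needs 20 to 24 slides, so allow about four hours per biological replicate. Rotate between conditions, record each worm's time since mounting and, if possible, bring a colleague to prepare slides.

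In Fiji, measure four to six nuclei per worm from the same intestinal region, each in its central plane, with filenames blinded. Draw one region inside the nucleus, excluding the nucleolus, and another in adjacent cytoplasm, avoiding autofluorescent gut granules. A transmitted light image helps locate nuclei when the signal is even. Subtract background from both means, divide nuclear by cytoplasmic intensity and average to one value per worm. Plot these against time since mounting to check for drift.

If controls still shift too quickly, score worms blind as nuclear, intermediate or cytoplasmic directly on their plates under a fluorescence stereoscope.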